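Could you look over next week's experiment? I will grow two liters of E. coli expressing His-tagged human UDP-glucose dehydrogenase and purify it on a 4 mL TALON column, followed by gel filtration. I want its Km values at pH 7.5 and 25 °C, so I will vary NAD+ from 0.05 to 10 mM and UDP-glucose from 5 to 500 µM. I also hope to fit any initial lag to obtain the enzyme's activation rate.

Change the column program first, because that lag would come from a passenger. Most subunits leave E. coli with the inhibitor UDP-4-keto-xylose attached, and it stays on through gel filtration. It competes with UDP-glucose, giving about twice the proper Km, and is probably why the NAD+ value comes out an order of magnitude or so too high.

Use 50 mM Na/K phosphate, pH 7.8, as your base buffer, and take every wash to baseline.

1. Run base buffer with 300 mM NaCl and 5 mM imidazole.
2. Follow with base buffer plus 1 M NaCl, then base buffer plus 10% glycerol.
3. Strip the inhibitor with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. Keep glycerol out, as it complexes borate. Making 80 mL is a reasonable first guess, but continue until the nucleotide peak at 260 nm has cleared.
4. Recover the protein with base buffer plus 300 mM imidazole, and dialyze.

Activity will be preserved and the lag will disappear. Expect a hexamer that dissociates more easily and slight negative cooperativity for NAD+. Drop the activation fit and determine both constants from initial rates.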